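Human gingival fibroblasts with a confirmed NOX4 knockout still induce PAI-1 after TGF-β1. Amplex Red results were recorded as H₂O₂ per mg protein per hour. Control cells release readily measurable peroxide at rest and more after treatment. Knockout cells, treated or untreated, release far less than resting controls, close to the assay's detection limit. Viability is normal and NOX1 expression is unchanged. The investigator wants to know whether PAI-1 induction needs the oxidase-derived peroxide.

Measured output equals baseline plus induced production, so fold change equals 1 + induced/baseline. With nothing induced, this gives one at any baseline. That misleads when NOX1, unchanged in expression but accompanied by more p22phox, holds a knockout's baseline high. Such compensation varies between labs and needs checking against absolute rates.

Here the rates are already absolute, and both knockout values lie far below resting controls. No replacement source is sustaining output, so further silencing is unnecessary. Take the usual reading: PAI-1 induction persists despite suppressed peroxide release and appears independent of it.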